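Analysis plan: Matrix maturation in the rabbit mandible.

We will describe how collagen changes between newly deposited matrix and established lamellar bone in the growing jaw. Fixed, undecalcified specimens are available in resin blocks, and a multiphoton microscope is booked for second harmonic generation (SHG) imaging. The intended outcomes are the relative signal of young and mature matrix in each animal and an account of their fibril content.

Regions will be assigned by mineral content. We expect deep osteoid to be brighter than neighboring bone while containing far fewer fibrils, so assigning maturity by intensity would invert the sequence. Molecular order appears sufficient to generate its signal, and mineral may attenuate that of bone. The evidence is slight and may not extend to rabbits.

1. We will image unstained 4 µm sections at 910 nm, detecting at 450–460 nm. Each frame will contain both regions, with gain set on osteoid to prevent saturation. Woven bone will be excluded.

2. We will map calcium and phosphorus on each imaged section itself. This is the essential step, because differences between consecutive sections can obscure a layer roughly 8 µm wide.

3. Osteocyte lacunae will serve as registration landmarks. Tissue edges are unsuitable because the collagen and mineral outlines need not coincide. Bordering matrix with SHG and little or no mineral will provisionally count as deep osteoid. Surfaces lacking it will be recorded as such.

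4. We will rotate crossed polarizers to confirm birefringent bands continuous with the lamellae. Superficial osteoid, which lacks birefringence, will be kept out of the comparison.

5. For adjacent regions of similar lamellar orientation, we will calculate R = (osteoid intensity − background)/(bone intensity − background). The mineralization gradient, about 10 µm wide, will be located from the calcium profile and analyzed separately. We anticipate R above one and will estimate its size and uncertainty across animals.

6. Fibril content will be assessed independently by transmission electron microscopy, where deep osteoid should show sparse fibrils. If small-angle X-ray scattering is used, a missing 67 nm reflection will not be decisive, because mineral strengthens that reflection.

7. Finally, we will decalcify and reimage selected sections at unchanged settings. Brightening of bone relative to osteoid would support the attenuation hypothesis.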